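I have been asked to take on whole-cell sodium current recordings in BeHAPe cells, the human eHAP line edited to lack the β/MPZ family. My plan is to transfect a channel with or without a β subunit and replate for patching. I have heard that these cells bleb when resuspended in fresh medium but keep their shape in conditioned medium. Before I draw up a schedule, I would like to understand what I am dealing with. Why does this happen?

The effect itself is real. Resuspension in fresh medium makes BeHAPe membranes bleb until the cells are useless for recording, and conditioned medium keeps them smooth. I can name fresh medium as a trigger, though I cannot say which difference between the two liquids counts. Shear in the pipette tip is likely to be another. My leading explanation for the underlying fragility is an unintended change picked up during editing, rather than loss of the β/MPZ proteins. Blebbing can continue when subunits are put back, so my β-transfected dishes need the same care.

The medium sets my calendar. I will grow BeHAPe cells to confluence in a 100 mm dish of IMDM with 10% fetal calf serum, and then leave them in culture for a further week. I will collect the medium, put it through a 0.22 µm filter and keep it at 4 °C. Every wash, resuspension and replating will use it.

For the rest I will borrow a serviceable routine, although others might do equally well. At 24 hours after transfection, I will lift diploid cells with Versene, wash and resuspend them, and pass them straight through a 10 µm nylon mesh. After a few soft pipette strokes, I will plate single cells on 35 mm dishes and record 12–24 hours later. They can hold their shape for 30 minutes in bath, so I will take out one dish at a time and work to that limit.

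I will check the membranes before patching. If blebs persist, I will divide one culture between ordinary trituration and mesh with light pipetting, then score blebs blind and count gigaohm seals the next day. Heavy blebbing in both halves would send me to a new stock or another line.

Even good preparations will be slow going. I will seed the conditioning dish today and schedule only a small set of comparisons.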